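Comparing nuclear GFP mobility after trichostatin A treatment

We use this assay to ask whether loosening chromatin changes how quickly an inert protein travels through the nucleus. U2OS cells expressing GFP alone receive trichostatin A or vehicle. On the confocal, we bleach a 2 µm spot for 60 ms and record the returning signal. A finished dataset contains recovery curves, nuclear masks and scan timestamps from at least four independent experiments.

1. Simulate diffusion and bleaching inside each closed mask, including the 60 ms pulse and scan delay. GFP moves during both, and instant-bleach formulas underestimate D.

2. Set the bleaching rate from the first post-bleach profile and normalise the output like the measurements, so that the two are comparable.

3. Fit drug and vehicle with one component first. A slow pool of free GFP is contested and needs checking in our cells.

4. Examine mean residuals, particularly the earliest. A slow few percent bleaches deeply enough to mimic a changed D while leaving only a faint misfit.

5. Try two pools from several starting points around 50 µm²/s, 1 µm²/s and a slow fraction of 0.05. Include the tail, because slow recovery may take fifty times longer.

6. Keep the second pool only where it cures a reproducible misfit, since extra parameters also absorb noise.

7. Compare fast D and the whole-nucleus, pre-bleach slow fraction separately, because either can change alone. Resample experiments for confidence intervals.

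8. Cross-check by fluorescence correlation spectroscopy when available. A bleaching estimate two to three times lower suggests an inadequate model.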